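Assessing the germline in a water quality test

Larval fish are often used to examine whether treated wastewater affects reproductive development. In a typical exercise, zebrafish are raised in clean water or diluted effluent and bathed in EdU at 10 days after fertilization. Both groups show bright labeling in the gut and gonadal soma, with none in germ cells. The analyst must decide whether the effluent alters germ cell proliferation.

Two zeros cannot establish that the effluent is harmless. Dividing larval germ cells may escape EdU labeling however brightly other tissues stain. Experience differs between laboratories, so test for this by checking whether germ cell numbers climb in clean water.

Compare the groups using phospho-histone H3, which does not depend on delivering an analog. Amplify it with tyramide, and record the percentage of Vasa-positive cells in each gonad whose whole nucleus stains. Scored this way, roughly half of control germ cells may be positive at this age, enough for a useful relative index.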